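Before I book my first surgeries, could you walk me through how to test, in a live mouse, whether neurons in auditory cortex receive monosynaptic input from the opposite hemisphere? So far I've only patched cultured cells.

Express channelrhodopsin in one auditory cortex, then patch the other while flashing the callosal axons. Inject about 100 nl of AAV-CaMKII-ChR2 at each of two depths and wait three to four weeks. AAV5 is reasonable, but check afterwards for retrogradely labelled cell bodies.

Under anaesthesia, record whole-cell and deliver 2 ms, 470 nm pulses at about 20 mW in a 400 µm spot. Onsets within about 5 ms with submillisecond jitter suggest direct input.

To confirm, apply 1 mM TTX to the surface, far above slice concentrations, and verify that current injection no longer evokes spikes. Relayed responses vanish while direct ones should persist, presumably because strong light releases transmitter without spikes. Use this to calibrate your pathway's latency cutoff. If nothing survives, check illumination and expression before adding 4-AP to boost release, as in slices.

Practise on uninjected mice first, since blind patching relies on resistance changes and takes weeks to learn. Slices are your easier fallback.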